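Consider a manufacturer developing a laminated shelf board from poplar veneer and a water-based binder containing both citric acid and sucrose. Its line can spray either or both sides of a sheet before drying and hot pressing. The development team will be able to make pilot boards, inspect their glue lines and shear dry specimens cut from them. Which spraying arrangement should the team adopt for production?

Begin with binder on only one of the two faces in each joint, and test that arrangement against double coating before committing the line. Wetting both surfaces helps many adhesives. However, when citric acid is used alone on hot-pressed poplar, two equally treated faces delaminate severely, although a treated face holds well to an untreated one. The evidence for the failure is brief and unquantified, and the rule is not established for blends containing sugar.

Prepare three kinds of pilot board. Give the first one coat per joint, by stacking marked, sprayed faces upward beneath a bare top sheet. Give the second that same coat on both mating faces. In the third, divide a single coat between the two faces. This last board separates placement from quantity, either of which might explain the failure with plain acid.

Dry and press all three identically, then compare delamination and dry glue-line shear. For reference, about 134 g/m² of 50% solution works with acid alone, but the blend's dose needs its own confirmation. Keep to one-face spraying unless double-coated boards bond equally well.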